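A virologist naturally assumes that equal infectious doses make a fair contest between strains. Yet a stock grown through successive cultures can lag at high doses and keep pace at low ones, probably because it contains uncounted defective particles that hinder growth. Whenever one preparation represents a whole kind, its production history can pass for biology.

**Worked case**

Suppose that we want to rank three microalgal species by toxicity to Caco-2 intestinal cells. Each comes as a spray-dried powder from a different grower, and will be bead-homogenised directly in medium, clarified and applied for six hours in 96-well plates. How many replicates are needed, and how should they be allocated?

Each species is represented by one manufactured product, so every replicate will repeat whatever its manufacture contributed. Powder weight, like infectious dose, conceals accompanying material, here the residue of the grower's medium. The species with the most harmful residue could rank as most toxic, with excellent error bars. Lowering the dose helps the virologist, but here it dilutes alga and residue together and leaves the ranking confounded.

Much of a dried microalga's apparent toxicity can be washed away. Salts are suspected but unproven, and tolerated doses can rise by anything from twofold to a thousandfold, so no common correction works. Wash each powder twice at 10% w/v in isotonic medium, pelleting gently, before breaking the cells. Then spend the replicates on independent preparations, with three per powder as a reasonable start. Titrate each beside unwashed extract in tenfold steps from 1% to 0.0001%, refine near the thresholds, and rank the washed extracts.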